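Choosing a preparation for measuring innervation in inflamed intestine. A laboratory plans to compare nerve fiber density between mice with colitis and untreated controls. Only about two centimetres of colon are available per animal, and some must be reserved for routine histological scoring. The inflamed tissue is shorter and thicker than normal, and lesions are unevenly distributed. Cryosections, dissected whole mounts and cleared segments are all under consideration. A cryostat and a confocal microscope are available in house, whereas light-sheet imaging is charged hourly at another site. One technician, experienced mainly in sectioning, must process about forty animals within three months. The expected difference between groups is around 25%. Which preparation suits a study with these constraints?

Thick cryosections imaged on the in-house confocal suit this study best. They match the technician's skills, sample patchy disease widely and allow histological scoring on adjacent sections.

1. Record total colon length, take the same anatomical segment, open it and measure its length and width. Fix flat, unstretched, in 4% paraformaldehyde overnight.

2. Reserve a longitudinal strip if paraffin histology is required. Cryoprotect the rest in 30% sucrose.

3. Cut 30 to 40 micron longitudinal sections at four to six evenly spaced levels. Stain for PGP9.5 or beta III tubulin in batches containing both groups, preferably with a rabbit antibody to avoid mouse IgG background.

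4. Image systematically spaced fields blind, analysing mucosa and muscle separately and noting lesion severity.

5. Report density alongside nerve amount per millimetre of bowel, layer thickness and colon length. Swelling dilutes density and shortening concentrates nerves, so either could mimic a 25% change.

6. Pilot a few animals first. Twenty per group gives roughly 80% power if the between-animal standard deviation is about 28% of the mean.

Whole mounts are preferable if the myenteric plexus is the main target, although inflamed tissue peels poorly. Clearing is best reserved for a few illustrative specimens, given the optimisation time and imaging charges.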